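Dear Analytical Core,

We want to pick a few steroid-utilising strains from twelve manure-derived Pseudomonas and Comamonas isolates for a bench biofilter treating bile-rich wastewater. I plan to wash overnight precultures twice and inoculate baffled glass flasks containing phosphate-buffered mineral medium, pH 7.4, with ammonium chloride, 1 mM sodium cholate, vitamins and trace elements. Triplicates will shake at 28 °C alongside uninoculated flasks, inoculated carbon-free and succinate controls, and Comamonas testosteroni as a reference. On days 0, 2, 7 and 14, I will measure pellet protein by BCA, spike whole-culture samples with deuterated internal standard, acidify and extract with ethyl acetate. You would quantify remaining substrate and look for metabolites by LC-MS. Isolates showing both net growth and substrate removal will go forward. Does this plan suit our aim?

A first consideration is whether 1 mM cholate supplies enough carbon for measurable growth. With 24 carbons per molecule, it provides about 290 mg of carbon per litre. As a rough estimate, complete use could yield 100 mg of protein per litre, comfortably measurable by BCA in pellets. Carry-over, storage polymers and vitamins might support slight growth, but washing and the inoculated carbon-free controls account for this. Pelleting also removes most medium components that could disturb the assay.

Disappearance without degradation is the next possibility. Cholate is soluble at pH 7.4 and well below its micellar concentration, so substantial precipitation is unlikely. Whole-culture extraction recovers cell-associated substrate, acidification favours transfer into ethyl acetate, and adding the deuterated standard beforehand corrects for recovery and ion suppression. Uninoculated flasks reveal abiotic loss and evaporation. Detergent toxicity is also unlikely at this concentration in these genera, while succinate and the reference strain help distinguish an unsuitable medium from an inability to use cholate.

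An isolate could merely oxidise a hydroxyl group, removing the parent signal while leaving the steroid skeleton intact. That would yield little biomass, so requiring growth as well as removal guards against it. Growth on the side chain alone is possible, but should appear as a low protein yield with persistent metabolites. Fast strains may exhaust the substrate before day 2 and subsequently lose biomass, yet the early sample should still capture net growth, and later samples cover slow starters. The schedule may not rank the fastest isolates, but the aim is only to select a few users. Biofilm formation and performance on mixed bile salts are questions for the biofilter itself.

None of these risks seems likely to misdirect the selection, because the paired readouts and existing controls address the plausible false results. With fairly high confidence, the plan suits its aim and should go ahead as written.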